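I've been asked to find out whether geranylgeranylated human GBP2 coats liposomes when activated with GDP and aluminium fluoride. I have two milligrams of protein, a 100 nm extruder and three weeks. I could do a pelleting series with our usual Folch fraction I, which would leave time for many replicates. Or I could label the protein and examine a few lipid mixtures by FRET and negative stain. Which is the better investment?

This is an anchored protein from a family that self-assembles. If subunits can shield one another's anchors, the membrane becomes optional, and a spin collects large particles either way. So a GBP2 pellet could have me announcing a coat that isn't there, while failure on a single lipid could have me dismissing one that forms elsewhere.

Its relative gives me grounds for concern. Activated farnesylated GBP1 can end up mostly in free discs and stacks beside Folch vesicles. More negative charge, as phosphatidylserine or PI(4,5)P2, doesn't recruit it, yet brain polar extract or added cholesterol does. That preference is unexplained, and reports from other labs are mixed. GBP2 has a different anchor too, so for my protein this is only a suspicion to test.

I'll take the second route, with Folch, Folch plus 25% cholesterol, and polar extract, each at 0.5 mg/ml with 0.5% rhodamine-PE. I'll attach Alexa Fluor 488 near the C-terminus, start at 10 µM protein and compare FRET before and after activation. Then I'll stain tenfold dilutions, including a liposome-free reaction to learn what GBP2 builds alone. I'll report a coat only where FRET rises and a fringe tracks the vesicle edge.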